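Dear colleague,

A test adjusted to whatever responds most readily can make everything else seem inert. In yeast, a blot of crude extract shows the damage-induced phosphorylation of normal Chk1 protein as a shifted band. A weakly phosphorylated mutant can look negative until you enrich the protein and use a phospho-specific antibody.

In auditory brain slices, people turn down the stimulating current to avoid network bursts, which a few excitable cells probably ignite. Many directly connected neurons then stay silent and go uncounted. Both cases bear on your project.

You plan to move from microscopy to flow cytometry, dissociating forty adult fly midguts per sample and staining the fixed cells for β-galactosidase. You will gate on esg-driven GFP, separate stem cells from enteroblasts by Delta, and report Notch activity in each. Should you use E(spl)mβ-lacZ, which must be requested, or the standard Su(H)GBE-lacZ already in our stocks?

The standard line earned its place in enteroblasts, your equivalent of normal Chk1 or the excitable neurons. Quieter cells can fall beneath its threshold, so your stem cells would probably overlap the blank and be called inactive. As with the blot, it is detection that needs improving.

Request mβ. In intact guts it reveals low stem cell activity that Su(H)GBE-lacZ misses, along with much brighter enteroblasts. I can't promise that your cytometer will resolve it, so run a pilot with reporter-free flies and with mβ flies given up to a week of adult Notch RNAi. Proceed if the stem cell peak sits above the blank and falls back with knockdown.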